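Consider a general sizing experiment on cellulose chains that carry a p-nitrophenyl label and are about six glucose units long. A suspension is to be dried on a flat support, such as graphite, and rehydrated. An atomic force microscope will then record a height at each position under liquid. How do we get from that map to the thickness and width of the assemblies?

Begin with what each number requires. Height is a vertical difference, h = z(top) − z(support). Width is a lateral difference, w = x(second edge) − x(first edge), so it requires the tip to follow both edges faithfully. A reasonable h therefore cannot validate w.

For these chains, that gap matters. Graphite yields round features that the tip tracks poorly, while mica yields measurable sheets, yet h is roughly 4 nm for both. The reason for the difference has not been settled, but the procedure follows without it.

First, since width needs traceable edges, dry the suspension on freshly cleaved mica, rinse, and image under buffer in tapping mode.

Second, a faithfully traced edge should reappear, so scan each field again. If the outline changes, try a lower force first.

Third, one line samples little of a sheet, so take several profiles across each isolated sheet to obtain h and w.

Finally, the map contains only what stayed on the support, which need not represent the whole suspension. Report h and w as dimensions of dried and rehydrated sheets bound to mica.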